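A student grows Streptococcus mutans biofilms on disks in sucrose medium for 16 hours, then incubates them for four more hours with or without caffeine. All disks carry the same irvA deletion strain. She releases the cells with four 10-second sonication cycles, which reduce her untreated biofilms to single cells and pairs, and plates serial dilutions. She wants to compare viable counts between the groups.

**1. When can a sonication routine established on controls mislead?**

It misleads when treatment toughens the biofilm. Caffeine can do this, apparently through a lectin that binds cells to matrix, leaving clumps that each yield one colony.

**2. Should she expect that here?**

No. Caffeine's toughening effect requires irvA, which her strain lacks, so both groups should disperse normally.

**3. How should she proceed?**

She should keep her four cycles. For each disk, she multiplies colonies by the dilution factor and by suspension volume over plated volume, then compares the groups.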